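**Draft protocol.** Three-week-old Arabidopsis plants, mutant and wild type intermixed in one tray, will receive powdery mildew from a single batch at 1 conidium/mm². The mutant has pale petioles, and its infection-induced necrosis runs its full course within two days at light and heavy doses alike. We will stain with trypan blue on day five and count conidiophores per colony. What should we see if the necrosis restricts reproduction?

**Comments.** Unequal spore viability is the obvious worry, but both genotypes share one batch.

A single early count also invites the objection that a defence still on its way looks like no defence. Mutants with late necrosis can appear susceptible in this assay, probably partly because sparse inoculum postpones their lesions. They need about 100 conidia/mm² and a per-area count on day seven.

That problem requires a response that is unfinished at harvest. Yours is complete three days beforehand, even at the light dose. If it restricts reproduction, expect fewer conidiophores per colony on the mutant. Proceed as drafted:

1. Inoculate together, verifying deposition on agar-coated coverslips.
2. On day five, stain leaves from at least ten plants per genotype.
3. Count conidiophores on isolated colonies, including those with none.
4. Compare genotypes with plants as replicates.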